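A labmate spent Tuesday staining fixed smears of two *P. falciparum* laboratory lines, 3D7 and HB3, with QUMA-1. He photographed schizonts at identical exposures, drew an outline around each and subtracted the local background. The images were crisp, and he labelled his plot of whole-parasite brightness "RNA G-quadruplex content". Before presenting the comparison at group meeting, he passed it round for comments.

That label is premature, however crisp the images. QUMA-1 favours RNA in human cells, but the sparse evidence in fixed parasites points to a large nuclear DNA contribution, which his outlines include.

For each line, he should pretreat matched, permeabilised schizont smears with RNases A and T1, DNase (about 0.12 U/µl), or plain buffer for one hour at 37°C. He should then add 1 µM QUMA-1, checking DNA loss with DAPI. Candidate RNA signal must be both RNase-sensitive and DNase-resistant. Meanwhile, the plot should read "QUMA-1 fluorescence, probably including substantial DNA signal".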